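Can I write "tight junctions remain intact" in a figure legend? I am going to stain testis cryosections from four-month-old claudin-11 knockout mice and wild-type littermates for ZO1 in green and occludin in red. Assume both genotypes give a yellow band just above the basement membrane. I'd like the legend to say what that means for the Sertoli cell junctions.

**Best answer:** Most people would quantify the yellow and call the junctions intact, but that is wrong for these mice. Adult claudin-11 knockouts keep basal ZO1–occludin overlap in sections, although ZO1 is fragmented in whole-mounted tubules and even antibody-sized tracers get through.

Section one testis per mouse, and stain teased tubules from the other for ZO1. Compare confocal projections of the near wall with littermate controls, blind to genotype. Test sealing separately with a biotin tracer injected between the tubules. For your section panel, write "ZO1 and occludin colocalize basally."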